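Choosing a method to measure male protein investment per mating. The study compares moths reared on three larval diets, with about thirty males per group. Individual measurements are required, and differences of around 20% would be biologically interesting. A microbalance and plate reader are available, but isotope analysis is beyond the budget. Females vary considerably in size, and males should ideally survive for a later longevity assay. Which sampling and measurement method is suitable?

I would dissect out the spermatophore straight after a single mating, weigh it, and measure its total protein with a BCA plate assay. This gives one value per male, leaves him unharmed and largely avoids the effect of female size. Weighing either partner before and after mating is too noisy, and spermatophore mass alone can mislead because diet may change its water content.

Pair virgin males of the same age with virgin females from one standard diet, assigned at random. Check every 10 to 15 minutes under red light and freeze each female as soon as the pair separates, before sperm leave and digestion gets going. Record mating duration and male pupal mass, then move the male to the longevity assay.

Remove the spermatophore from the bursa, blot it consistently and weigh it immediately. Grind it in 100 to 200 µL of 1 to 2% SDS in PBS, using more for a large species, heat for 10 minutes at 70°C and spin. Assay dilutions in triplicate at 562 nm against BSA standards in the same buffer, with all three diets on every plate. Avoid DTT and mercaptoethanol, which interfere. The tough wall may not dissolve, so report the result as extractable protein.

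Try about ten spare males first to set the dilution and estimate variation. With thirty per group, you have roughly 80% power to detect a 20% difference between two diets if the coefficient of variation is about 25%, allowing for three comparisons. Set up extra pairs because some will not mate. Analyze protein both with and without male mass as a covariate, since diet may act simply through body size.

If much material stays undissolved, extract in warm 0.1 to 1 M NaOH, neutralize and use Bradford. If your species transfers appreciable fluid outside the spermatophore, assay the whole bursa and subtract values from size-matched virgins, accepting some extra noise.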